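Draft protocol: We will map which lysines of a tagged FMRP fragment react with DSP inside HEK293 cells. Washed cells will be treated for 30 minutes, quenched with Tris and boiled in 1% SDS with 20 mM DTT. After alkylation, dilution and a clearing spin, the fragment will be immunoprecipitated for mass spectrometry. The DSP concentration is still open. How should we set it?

Comments: A spin ahead of the measurement can bias it if the most heavily modified molecules sediment preferentially. In mild lysates, standard DSP doses do pellet most of this fragment, probably as linked networks, which is why partner searches start near 10 µM.

Such a loss requires the assemblies to survive until centrifugation. Here DTT first cuts the disulfide in each DSP bridge, while hot SDS disperses the proteins. Reacted lysines keep a small remnant of the reagent, so they remain identifiable. A conventional dose is appropriate.

1. Treat with fresh 1 mM DSP for 30 minutes at room temperature.
2. Quench with 20 mM Tris for 15 minutes.
3. Boil as drafted, alkylate and dilute tenfold into NP-40 buffer.
4. Clear, immunoprecipitate and search for peptides bearing the alkylated remnant.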